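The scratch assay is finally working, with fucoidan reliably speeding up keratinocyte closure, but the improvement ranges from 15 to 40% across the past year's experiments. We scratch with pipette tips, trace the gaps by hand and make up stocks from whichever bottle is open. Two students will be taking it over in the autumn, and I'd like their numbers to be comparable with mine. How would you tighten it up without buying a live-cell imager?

Start with the fucoidan, because bottles can differ in sulfation, size and purity enough to explain much of that spread. Check your old results against lot numbers if you can, then reserve one lot for the whole project. Before committing to it, get lot-specific fucose and sulfate figures from the supplier or an outside lab, since a powder sold as fucoidan can be mostly other carbohydrate. Make one large stock, say 10 mg/mL, filter it and freeze single-use aliquots. Record the seaweed species, check endotoxin once, and run any replacement lot alongside the old one.

Next, standardise the gap. I'd use two-well silicone culture inserts, which leave about 500 µm. Try 70 µL per chamber at 3 to 7 × 10⁵ cells/mL, adjusting for confluence overnight. Inserts cause little injury, so compare them with scratches before switching. If injury matters to your question, or money is tight, keep a 200 µL tip held upright against a guide, wash twice, and exclude gaps more than 20% from your target width.

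Fix the passage range, time at confluence and serum or supplement lot. For HaCaT cells, 0.5 to 1% serum limits proliferation. If you want to claim migration specifically, confirm with mitomycin C pretreatment, starting at 5 to 10 µg/mL for two hours and checking toxicity.

Your ordinary microscope will do. Mark the plate underside and photograph the same three fields per well at time zero and at a fixed time when controls are about half closed. Replace tracing with the ImageJ Wound Healing Size Tool, using saved settings and coded filenames. Report edge advance in µm per hour, since percentage closure depends on starting width. Give every plate triplicate wells of vehicle, reference fucoidan and a positive control such as 10 ng/mL EGF, and count independent experiments as your replicates.

Before autumn, reanalyse your old images the same way and write a short protocol. Have both students score one shared image set, then run three experiments alongside you. That separates measurement differences from handling differences and gives them a control range for accepting future plates.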